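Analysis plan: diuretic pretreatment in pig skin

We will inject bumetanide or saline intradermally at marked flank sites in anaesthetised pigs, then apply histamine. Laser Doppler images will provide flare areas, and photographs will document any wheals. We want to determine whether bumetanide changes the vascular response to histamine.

Each image combines blood flow provoked by the injection and by histamine, even where no wheal forms. In human forearms, 100 µl saline gives about 3 cm² of flare, and 1 mg furosemide roughly doubles that without itch or wheal. Reports are mixed, and those figures cannot be transferred to pigs or bumetanide, so measure this background first.

Scan bumetanide-only and equal-volume saline-only sites alongside challenged sites at identical delays. Within each pig, calculate (drug with histamine − saline with histamine) − (drug alone − saline alone). Treat the result cautiously, since areas may not sum.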